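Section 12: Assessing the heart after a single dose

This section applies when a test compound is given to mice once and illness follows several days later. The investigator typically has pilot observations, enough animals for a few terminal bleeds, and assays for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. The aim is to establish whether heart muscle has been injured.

1. Identify how long pilot animals appear well. Markers may rise and fall entirely within that period, escaping bleeds at peak exposure and at illness.
2. Book collections near 24 and 48 hours, since laboratories disagree about whether troponin stays up beyond 36. Add 6–8 hours where possible. Advance the 24-hour collection if it approaches the onset of signs.
3. Give sick-animal samples the lowest priority, because normal values then cannot exclude lasting damage.
4. Bleed time-matched vehicle controls identically, avoiding cardiac puncture, which can raise markers.
5. Seek agreement among markers but favor troponin, as the others also leak from skeletal muscle.
6. Save heart tissue in glutaraldehyde for electron microscopy. Ordinary histology and echocardiography can miss injury and must not overrule raised troponin.
7. Verify these defaults with a 2- to 72-hour time course when animals and humane endpoints allow, because the supporting evidence is narrow. Use 1–3 hours for suspected rapid injury and later times for cumulative toxicity.
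8. State the sampling times with any negative result, since it covers only those times.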